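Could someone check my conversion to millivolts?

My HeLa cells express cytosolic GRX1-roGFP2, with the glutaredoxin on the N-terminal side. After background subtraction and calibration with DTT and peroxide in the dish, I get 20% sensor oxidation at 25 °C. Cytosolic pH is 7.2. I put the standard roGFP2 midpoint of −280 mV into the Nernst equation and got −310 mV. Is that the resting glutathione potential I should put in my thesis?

Best answer: Your arithmetic is fine, but I would report about −320 mV. The midpoint you entered belongs to free roGFP2, whereas your fusion's is about −290 mV.

People carry the free value over because a catalyst cannot move an equilibrium. Tethering a domain to the sensor, however, makes a different protein, whose disulfide can have a different stability. Your calculation becomes:

E = −290 + 12.85 ln(0.20/0.80) − 59.16(7.2 − 7) ≈ −320 mV.

The fusion's value rests on limited evidence, and the mechanism is unsettled. To check it, purify both proteins and incubate them in parallel for 2–3 hours in degassed mixtures of reduced and oxidized DTT at pH 7.0, taking −323 mV as DTT's standard potential. Measure fresh calibration endpoints for the purified proteins, then fit E = E°′ + 12.85 ln[OxD/(1 − OxD)], where OxD is the oxidized fraction. If the fusion repeatedly comes out more negative, believe it and use your fitted midpoint.

State the midpoint and pH in your thesis. Any treatment differences you calculated with this same construct remain valid, since the offset cancels.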